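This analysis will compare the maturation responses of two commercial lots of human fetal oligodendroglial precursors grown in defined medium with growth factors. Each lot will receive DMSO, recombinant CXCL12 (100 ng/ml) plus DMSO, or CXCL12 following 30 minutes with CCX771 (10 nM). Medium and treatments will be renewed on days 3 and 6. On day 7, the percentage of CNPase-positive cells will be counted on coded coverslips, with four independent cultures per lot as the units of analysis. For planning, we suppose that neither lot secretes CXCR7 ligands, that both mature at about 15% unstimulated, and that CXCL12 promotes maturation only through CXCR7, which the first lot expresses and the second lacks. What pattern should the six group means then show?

Only one mean should stand out. The first lot should be near 15% with DMSO, rise with CXCL12, and fall back towards 15% with CCX771. The second should stay near 15% in all three groups.

Only the first lot has the receptor needed to respond, although the assumptions do not fix the size of its rise. Could CCX771 shift CNPase by itself and imitate a block? Neither lot secretes CXCR7 ligands, so there is no background stimulation to remove, and off-target effects are unlikely at 10 nM. They would also show in the second lot, which receives the same drug. The reversal will therefore be read as blockade of CXCR7-mediated maturation.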